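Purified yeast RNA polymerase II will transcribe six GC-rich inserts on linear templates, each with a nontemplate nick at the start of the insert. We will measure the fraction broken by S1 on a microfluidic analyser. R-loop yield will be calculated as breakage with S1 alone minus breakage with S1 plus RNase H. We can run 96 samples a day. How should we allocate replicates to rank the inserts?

Replication depends on whether the subtracted sample is a true blank. Yours is made by undoing a displacement, and the displaced strand is open at one end. Strands like that can become trapped by their own base pairing, so the attempted reversal produces a third state, unlike either the starting duplex or the displaced form.

Here that state would be a template with neither RNA nor DNA covering it. The blank could exceed the signal, giving negative yields, and inserts that fold well might rank lowest despite abundant R-loops. More replicates would only make that error more precise.

With phage polymerase, the strand displaced from a nontemplate nick often folds back, probably into hairpins, and RNase H increases S1 breakage by exposing the template. Whether your polymerase and inserts behave this way needs checking before you commit the replicates.

1. Confirm near-complete nicking, and select an S1 dose that leaves nicked, untranscribed DNA almost untouched.
2. Spend the first 96 samples on sixteen conditions per insert: nicked or unnicked, transcribed or not, and neither enzyme, each alone, or both added together.
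3. For length L, nick position n and hybrid length h, look for a sharp peak at n and a smear near L − n − h, strong only in the nicked, transcribed double digest.
4. If any insert shows this, abandon the subtraction. Put your replicates into independent transcriptions scored by RNase H-sensitive S9.6 supershift, and report double-digest breakage separately as evidence of gaps.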